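In 250 mM ammonium sulfate, the protease inhibitor PAI-1 withstands copper doses that would inactivate it in 100 mM. The salt is included to keep the protein active, but it also masks its susceptibility, possibly by stabilising it or by weakening copper binding.

Phosphate buffer can be similarly intrusive. With some copper enzymes that cleave polysaccharides, it delays activation and hastens inactivation, so less product accumulates even when the initial rate looks normal. In each case, a plentiful supporting chemical changes how far a reaction gets.

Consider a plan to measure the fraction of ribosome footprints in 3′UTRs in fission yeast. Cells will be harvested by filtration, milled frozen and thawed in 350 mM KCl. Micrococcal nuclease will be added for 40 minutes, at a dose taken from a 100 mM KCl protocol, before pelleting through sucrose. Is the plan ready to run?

A dose is being moved into a much more concentrated medium, where it may accomplish less. KCl corresponds to the ammonium sulfate or phosphate, and RNA cleavage to the reaction that falls short. Easily digested fragments could persist, and their abundance be mistaken for a feature of yeast biology.

In animal cells, 3′UTR footprints can be just such fragments. They tolerate salt, make up a greater share at 350 mM than at 100 mM, and dwindle with heavier digestion. Slower nuclease action is the plausible but unproven explanation. Laboratories report differing results, and yeast needs its own test.

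The plan therefore needs a pilot that treats salt as part of digestion instead of as a purifying wash. Split one lysate between 100 and 350 mM KCl, and try the planned dose and up to sixfold more in each. Judge digestion by gradients and footprint lengths, compare the 3′UTR fractions, and report the final value with its salt, dose and time.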